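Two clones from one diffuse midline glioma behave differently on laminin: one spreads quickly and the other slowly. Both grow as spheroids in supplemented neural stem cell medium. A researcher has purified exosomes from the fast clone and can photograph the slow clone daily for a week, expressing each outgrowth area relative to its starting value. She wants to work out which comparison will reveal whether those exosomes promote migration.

Outgrowth reflects growth factors, the recipients' own exosomes and anything added. If the first two already saturate movement, a plausible though unproven explanation for null results, active donor exosomes change nothing. It follows that she should lower the background from the outset.

She should titrate GW4869 to a dose that reduces secretion without harming viability, then run vehicle plus liposomes (A), vehicle plus exosomes (B), inhibitor plus liposomes (C) and inhibitor plus exosomes (D). A − C is the migration lost, and D − C, the primary result, is the migration restored. Rescue demonstrates activity under reduced secretion, without showing that untreated cells would accelerate.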